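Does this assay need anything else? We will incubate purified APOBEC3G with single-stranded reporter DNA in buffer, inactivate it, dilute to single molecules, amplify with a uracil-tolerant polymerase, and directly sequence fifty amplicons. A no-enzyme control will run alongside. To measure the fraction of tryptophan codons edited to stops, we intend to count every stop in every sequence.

Damage in the starting DNA is the obvious worry, and your control will reveal that. The subtler question is whether identical changes in several molecules are separate events. Wherever molecules reproduce before sampling, one change can be inherited by many. In patients, even viral stops can propagate, probably with help from intact genomes, so repeats outside editing hotspots normally count once per host.

Nothing reproduces in your incubation, though, and amplification begins only after the molecules are separated. Two molecules edited at the same codon were each edited there, just as expected of an enzyme with favourite sites.

Run it as written. Count every stop, divide by all the tryptophan codons scored, and compare that fraction with the control.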